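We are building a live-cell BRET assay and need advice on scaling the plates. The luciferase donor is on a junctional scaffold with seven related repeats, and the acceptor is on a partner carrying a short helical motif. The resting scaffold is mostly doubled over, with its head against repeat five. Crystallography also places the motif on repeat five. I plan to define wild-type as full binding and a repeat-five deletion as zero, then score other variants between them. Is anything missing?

Your intended zero could read above your maximum. Losing repeat five may release the head and make other repeats available. Below saturation, binding roughly reflects accessibility divided by dissociation constant, summed across sites, so those gains can outweigh the missing site. This is a prediction to check before fixing any scale.

1. Build the negative control by deleting the partner's motif. Pair it with both scaffolds, and include donor-only and free-acceptor wells.
2. Compare variants at matched expression in at least three experiments. Report background-corrected BRET ratios, since dividing by a faint wild-type signal is unstable.
3. Screen individual repeats against the motif in AlphaFold Multimer. Require known positive and negative controls to separate, then select candidates with low interchain predicted aligned error and consistent top-five poses.
4. Assay those candidates, repeat five and a predicted non-binder as short constructs. Confirm by pulldown, because shape changes also alter BRET.
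5. Probe opening with an independent activating mutation in both the intact and deleted scaffold.

A motif-dependent increase, together with binding by other isolated repeats, supports extra sites and leaves your structure standing.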